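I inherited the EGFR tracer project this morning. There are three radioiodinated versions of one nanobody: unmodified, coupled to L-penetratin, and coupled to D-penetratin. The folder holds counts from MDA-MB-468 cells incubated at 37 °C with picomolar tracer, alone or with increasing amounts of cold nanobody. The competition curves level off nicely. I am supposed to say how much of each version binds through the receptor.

I am tempted to treat the fall to each plateau as the least that could be receptor-bound. But that requires cold nanobody to leave everything else alone. With penetratin attached, it may also displace tracer from nonspecific contacts, and that displacement can level off too. I have no safe floor.

What I need most is the fall on cells without EGFR. I will request a knockout and run it beside the parent, blocked and unblocked, matching cell amounts, concentrations and incubation. After separating surface and internal counts with cold acid, I will express each as percent of added activity.

My estimate will be the parental fall minus the knockout fall, with errors propagated from all four means. Each stereoisomer needs its own set, since their backgrounds may behave differently. The unmodified tracer should block almost entirely and hardly touch the knockout.

Similar blocked values on both lines would reassure me. A higher parental residual would mean titrating both and calling my answer approximate.

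Support for this correction is slim, and it is unvalidated, so my knockout wells must show whether it is needed. Until then, my column heading is "blockable."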